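Phosphoric acid in a yeast fermenter has a second job: neutralising it with ammonia builds a nitrogen reserve. Dilute the recipe and that reserve shrinks. The secreted protein can then vanish abruptly, possibly because starving cells release enzymes that digest it.

A skin yeast, meanwhile, can stay pale on a bare agar despite having the raw material for pigment, possibly for want of sulfur. On fuller media it browns. Both lean recipes keep the headline ingredient while apparently shortchanging a supporting one.

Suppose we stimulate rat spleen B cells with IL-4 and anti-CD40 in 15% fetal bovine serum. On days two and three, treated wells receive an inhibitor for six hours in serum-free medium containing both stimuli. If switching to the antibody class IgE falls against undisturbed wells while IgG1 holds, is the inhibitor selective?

The treated wells also get a leaner recipe, and cells deprived of background support can underperform with every stimulus present. Serum, like the acid, may have a second job, whose loss would be credited to the inhibitor. Selectivity would therefore be unproven.

In mouse B cells, that job is known. Serum supplies glucocorticoid hormones that promote IgE switching, and two six-hour absences lower IgE while barely touching IgG1. In rats this is a suspicion to test. Compare continuous serum with drug-free withdrawals, with and without 100 ng/mL corticosterone, matching washes and solvent. If the steroid repairs a loss, include it in both inhibitor and vehicle wells during each withdrawal.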